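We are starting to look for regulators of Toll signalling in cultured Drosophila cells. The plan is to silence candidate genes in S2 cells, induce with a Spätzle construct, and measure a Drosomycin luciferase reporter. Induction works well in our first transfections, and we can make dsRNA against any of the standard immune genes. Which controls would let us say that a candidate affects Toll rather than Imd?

Distinguish the pathways with upstream knockdowns: MyD88 should abolish most induction, while Imd or Kenny should preserve it. The textbook diagram suggests Relish as a negative control, but here silencing either Relish or Dorsal can largely eliminate the response. You could therefore mistake real Toll signalling for Imd activity.

This has not held uniformly across labs, so establish your own pattern before screening. Test those five genes plus Dif, PGRP-LC and Tab2, all three of which should be largely dispensable. Transfect each dsRNA together with the reporter, Spätzle and an actin-driven normaliser, and read at about 48 hours. Include induced and uninduced GFP dsRNA wells. Percent activity is 100 × R(knockdown) / R(induced GFP), with R the reporter-to-normaliser ratio.

Next, prove that your Imd-side dsRNAs work by blocking an Attacin A reporter stimulated for four hours with heat-killed E. coli. If they pass and still spare the Spätzle response, upstream Imd signalling is unlikely to explain the need for Relish. If they reduce both responses, look for an unintended Imd stimulus before assigning candidates.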